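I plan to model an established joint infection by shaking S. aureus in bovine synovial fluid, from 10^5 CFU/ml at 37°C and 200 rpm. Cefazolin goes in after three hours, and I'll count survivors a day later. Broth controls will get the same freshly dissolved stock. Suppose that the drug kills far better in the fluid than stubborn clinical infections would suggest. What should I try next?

A faulty stock is the usual suspect, but it also supplies your broth controls, so you can check it against the killing you'd expect there. I would look at the wait before dosing, because your specimen is still assembling itself then. Whenever a material develops with time, the moment of treatment decides which version gets tested.

Here the bacteria are gathering into ever larger aggregates. Infected joints can hold microscopic ones or visible clumps, and at three hours you may have neither. You could then credit cefazolin with clearing aggregates that it never met. But don't just extend the wait until killing is poor, since that builds your expectation into the model.

Choose an aggregate size, and let it set the dosing time. Under your conditions, 5–30 µm aggregates can form in about six hours, and visible clumps by about nine. Results differ between labs, and some setups give clumps within two hours, so pilot your isolate and fluid lot in the final vessel. Look for clumps by eye, then stain with SYTO 9 and take confocal images before, at and after six hours. Dose one set when most cells lie in 5–30 µm aggregates with nothing visible, and another once you can see clumps. They may respond differently, so test both before saying how well cefazolin works.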